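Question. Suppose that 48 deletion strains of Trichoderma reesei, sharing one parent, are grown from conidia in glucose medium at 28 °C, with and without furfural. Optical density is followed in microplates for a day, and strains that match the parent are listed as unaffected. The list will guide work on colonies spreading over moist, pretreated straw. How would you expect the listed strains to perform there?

Model answer. The list is made in one physical setting, over a short period, and then applied to days of growth in another. A negative result covers only what the assay registers, so a defect expressed in other conditions or at a later stage can pass as normal.

Here a day of submerged growth is standing in for prolonged spreading over a surface. The listed strains may all do well, but the list could also conceal sensitive ones, whose missing genes would wrongly be thought dispensable.

There is a specific reason to suspect this. In Neurospora crassa, a deletion strain can be clearly sensitive to furfural on agar while resembling wild type in microplates. The cause is unknown, although early absorbance plausibly reflects germination and initial biomass more than continued hyphal extension. The evidence is thin, and Trichoderma needs its own comparison.

I would therefore test all 48 on agar as well, in three independent replicates alongside the parent, after calibrating a moderate and a strong dose in each format. I would score germination, lag and extension rate separately, measuring colony radii over several days. Only strains showing no sensitivity in either format should be listed, and hits should be rechecked on straw.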